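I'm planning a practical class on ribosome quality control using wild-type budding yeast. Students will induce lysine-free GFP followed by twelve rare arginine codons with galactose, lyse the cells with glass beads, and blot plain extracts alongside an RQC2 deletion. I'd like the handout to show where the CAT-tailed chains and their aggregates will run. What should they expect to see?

Any prediction has to allow for the many substitutions made to eliminate one modification. Amino acids do more than accept modifications, so replacing them can have unrelated costs. When phosphorylation sites are changed to alanine, for instance, binding at nearby motifs can suffer, probably because those same residues help to grip the partner.

Your lysines were removed to prevent ubiquitylation, and the accompanying cost is that less GFP accumulates, possibly because it folds badly and is cleared. Expect Rqc2-dependent tailing just above the monomer position, but no detectable aggregates. Students could easily leave believing that tails don't promote aggregation.

To show both, you need a carrier that stays abundant without lysines. Use the HA-tagged Protein A ZZ domain, with every lysine changed to arginine using yeast-preferred codons, and stall it on a message cleaved by a hammerhead ribozyme. Keep that pairing, as it isn't known how much each part contributes. Clear at about 1,000 g for five minutes and blot the entire gel, stack included. Your handout can then show little sharp monomer, a tailed smear just above it and a much slower aggregate smear. Check before class that deleting RQC2 removes both smears.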